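Fruit flies that prefer a bait droplet to water seem to be endorsing its ingredients. Yet they also favour plain agar over water, sometimes visiting it about as much as bait. Nobody knows whether sight, moisture or smell draws them. Whenever a control lacks the carrier too, the carrier's effects are credited to its contents.

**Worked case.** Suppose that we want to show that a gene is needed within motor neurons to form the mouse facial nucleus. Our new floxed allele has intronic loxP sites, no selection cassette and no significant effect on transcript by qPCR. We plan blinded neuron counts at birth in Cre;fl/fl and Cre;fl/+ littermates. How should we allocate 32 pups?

Here the bait is local deletion, and the droplet is having both copies engineered in every cell. Cre;fl/+, like water, has neither condition in full. A body-wide recessive defect would therefore pass for a motor neuron requirement, however many pups were counted.

Despite all three reassurances, a floxed allele can be nearly null without Cre, possibly through faulty RNA processing. Divide the pups equally among fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl, and stain additional embryos for protein before the nucleus could be lost. Attribute to local deletion only the deficit beyond that of Cre-negative homozygotes. If both homozygous groups are equally affected, report a constitutive hypomorph whose site of action is unproven.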